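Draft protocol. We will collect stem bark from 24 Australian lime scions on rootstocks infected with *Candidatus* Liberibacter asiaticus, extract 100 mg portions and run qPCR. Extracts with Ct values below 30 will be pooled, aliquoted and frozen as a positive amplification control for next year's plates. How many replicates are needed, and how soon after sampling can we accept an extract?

Comments. These stems adjoin an infected source, and a durable marker can appear where it was never produced. Scion stems can indeed be positive while leaves stay negative and budwood transmits nothing, probably through imported or dead bacteria. A susceptibility call would therefore have to await leaf, regrowth and transmission tests.

Your control needs only amplifiable target DNA, however. Whether the bacteria lived in the scion cannot change that, so ordinary replication will do and there is no reason to wait.

1. Run each extract in duplicate beside a no-template control.
2. Accept those meeting your cutoff on the same day.
3. Pool them, record the pool's Ct, and freeze single-use aliquots.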